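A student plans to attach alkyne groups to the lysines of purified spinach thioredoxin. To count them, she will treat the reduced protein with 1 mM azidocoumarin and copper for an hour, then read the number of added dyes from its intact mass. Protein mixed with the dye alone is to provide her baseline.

**Why might that baseline mislead her?** Given an hour, millimolar azidocoumarin modifies a reduced bacterial peroxiredoxin without copper or alkyne. Thioredoxin also has a reactive cysteine, so it needs checking.

**Which peaks should she seek?** She should look for protein plus dye minus 28.01 Da, assigned as nitrogen loss, and for protein minus 32.06 Da, assigned as sulfur loss. Searching only for whole dyes misses both.

**What should she change?** She should use the azide-free aminocoumarin as her baseline, and count dyes once a matched azide incubation lacking copper and alkyne shows no new peaks.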